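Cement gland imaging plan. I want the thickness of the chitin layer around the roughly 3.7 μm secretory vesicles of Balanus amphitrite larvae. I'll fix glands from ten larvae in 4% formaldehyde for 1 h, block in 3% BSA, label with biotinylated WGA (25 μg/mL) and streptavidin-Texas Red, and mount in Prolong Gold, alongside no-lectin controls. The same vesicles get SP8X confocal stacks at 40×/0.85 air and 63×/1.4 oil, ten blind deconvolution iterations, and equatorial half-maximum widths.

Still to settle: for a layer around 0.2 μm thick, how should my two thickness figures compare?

What matters most is how the layer compares with each objective's blur. For Texas Red emitting near 615 nm, the lateral half-maximum width of a point is roughly half the wavelength divided by the numerical aperture. That gives about 0.37 μm at 0.85 and 0.22 μm at 1.4, or somewhat less with a tight pinhole. For blur to be negligible, your layer would need to be two or three times wider than those figures, and at 0.2 μm it is narrower than both.

Your profiles will therefore be the layer convolved with the microscope's response. Combining the widths in quadrature gives rough raw values of 0.4 μm with air and 0.3 μm with oil. The vesicles themselves will show up as clear rings, which can make their walls look better resolved than they are.

Optical sectioning widens the gap. The air objective's section is over a micrometre deep, so it includes shell curving inward above and below the equator, and focusing from air into Prolong Gold adds spherical aberration with depth. The oil objective suffers less from both. Ten blind deconvolution iterations will narrow the profiles, but are unlikely to make them converge, because the algorithm cannot reliably separate an unknown blur from an unknown thickness at this scale.

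Expect the 40× air figure to be larger, by roughly 1.5-fold. After deconvolution, I would estimate 0.3 to 0.45 μm with air and 0.2 to 0.3 μm with oil. Even an oil value near 0.2 μm would not establish the thickness, since a much thinner layer could give nearly the same reading. Use finely sampled oil stacks, process sub-resolution beads identically to find your measurement floor, and report the width as an upper bound on the WGA-labelled layer. For an actual thickness, use electron microscopy with WGA-gold, or STED with a suitable dye.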